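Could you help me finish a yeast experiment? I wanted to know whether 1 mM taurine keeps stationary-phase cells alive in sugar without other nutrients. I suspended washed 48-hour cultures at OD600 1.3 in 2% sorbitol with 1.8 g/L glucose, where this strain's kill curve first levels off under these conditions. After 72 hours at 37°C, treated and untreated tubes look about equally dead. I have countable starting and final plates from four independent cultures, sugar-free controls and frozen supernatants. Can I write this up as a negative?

Yes, provided the ordinary analysis bears out your impression. Negatives in this assay become misleading when glucose is far above the amount needed for full killing, as it can be at the conventional 2%, or 110 mM. That excess can hide substantial rescue. Your 1.8 g/L is 10 mM and sits at the start of your own strain's plateau, so there is no such excess. Go ahead with the comparison you planned.

1. Convert the colony counts to CFU per mL, allowing for dilution and plated volume. Average technical replicates within each culture.

2. Calculate survival for every tube as S = final CFU / initial CFU.

3. Look at the sugar-free tubes. Good survival without taurine shows that the death depends on glucose, and the tubes with taurine show whether it does harm by itself.

4. Assay the frozen supernatants to confirm that glucose remained through the incubation.

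5. For each culture, calculate protection as log10(S with taurine / S without taurine). Zero means no change, and one means tenfold better survival.

6. Average the four values and attach a 95% confidence interval. With four paired cultures, this is the mean ± 3.18 × SD / 2, where SD is the standard deviation of the protection values.

7. Read the upper limit as the largest benefit reasonably compatible with your data. A narrow interval around zero supports your negative. If it is wide enough to include a benefit you would care about, add independent cultures under the same conditions.

If the interval is tight around zero, write that 1 mM taurine gave no detectable protection at 10 mM glucose, and state the strain, conditions and interval. That answers the question you asked about this taurine concentration. You do not need to repeat the experiment at another glucose dose to support it.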